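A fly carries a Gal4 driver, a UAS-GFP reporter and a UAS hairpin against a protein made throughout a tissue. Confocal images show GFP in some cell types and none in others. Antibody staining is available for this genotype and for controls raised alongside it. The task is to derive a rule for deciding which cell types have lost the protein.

Gal4 activity, A, produces both reporter and hairpin. Suppose GFP becomes visible above a threshold G, and silencing occurs above a threshold S. A potent hairpin can have S < G, so cells with S < A < G are dark yet depleted. Earlier activity can widen this group. Darkness therefore cannot establish that protein remains.

Instead, calculate (knockdown staining − background) / (control staining − background) within every cell type, including dark ones. For c587, expect depletion in cap cells alongside escort and early follicle cells, even when 18°C rearing precedes an adult shift to 29°C.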